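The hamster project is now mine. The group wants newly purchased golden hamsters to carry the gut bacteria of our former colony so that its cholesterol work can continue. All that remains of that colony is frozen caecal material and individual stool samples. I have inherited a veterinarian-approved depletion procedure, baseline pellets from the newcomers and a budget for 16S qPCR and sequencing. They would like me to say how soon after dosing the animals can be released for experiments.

The number of bacteria in a gut can recover long before its membership does. In mice, total 16S copies return to normal about four days after antibiotics stop, even with no transfer. A normal qPCR value therefore won't tell me whose bacteria these hamsters carry.

With compatible live donors I would consider co-housing. One Taconic companion makes a depleted Jackson mouse donor-like in around a day, against around a week for faecal or caecal gavage. Frozen material leaves me with the slow route, and I must establish the hamster timing myself. I'll start with a pilot.

1. I'll sequence untreated samples from both colonies. For each variant, I'll add the log2 donor-to-recipient abundance fold change to the log2 prevalence ratio. A score above 4, with adjusted differential-abundance P below 0.05, identifies a donor marker. A score below −4 identifies a native one.

2. I'll set up transfer, depletion-only and untreated groups. I'll keep our veterinarian's procedure, because antibiotics that mice tolerate can kill hamsters.

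3. After washout, I'll gavage on two consecutive days and allow at least a week.

4. I'll sample weekly for four weeks and count both marker sets. I want donor markers near donor counts, with few native markers returning.

5. I'll compare unweighted UniFrac distances to each colony. Concurrent donor controls are impossible, so I'll record the archived reference as a limitation. I won't treat a nonsignificant difference as equivalence.

6. I'll release later animals only after their own composition is verified.

Waiting may not be enough. A community that establishes readily in another colony doesn't guarantee success in the opposite direction, where native bacteria may simply rebound despite antibiotics. Any other pairing or direction needs its own pilot. If this one fails, I shouldn't promise that finding live donors would rescue it, because co-housing hasn't been shown to overcome such failures.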